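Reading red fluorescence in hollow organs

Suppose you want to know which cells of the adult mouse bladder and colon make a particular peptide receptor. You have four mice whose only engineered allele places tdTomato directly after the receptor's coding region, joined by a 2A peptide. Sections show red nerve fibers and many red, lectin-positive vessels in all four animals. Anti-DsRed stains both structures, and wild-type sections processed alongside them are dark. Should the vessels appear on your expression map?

Red vessels in these organs call for caution when the fluorescence comes from a separate stop-cassette reporter. Such a reporter has its own promoter and can be active without a recombinase. Ai65F, for example, can label vessels of the trachea, bladder and gut without Flp, so a map made with it needs reporter-only controls for each organ.

These mice carry no such cassette. Their tdTomato is translated from the receptor's own transcript, so there is no separate reporter promoter to produce background and no recombination step to miss expressing cells. The dark wild-type sections already address autofluorescence and nonspecific staining.

Read the sections in the ordinary way. Set the detection threshold from the wild-type tissue, identify vessels by lectin and nerves by a neuronal marker, and score several fields per organ. Report the labeled fraction of each structure, treating the mouse as the unit of replication. Enter both nerves and vessels on the map as sites of receptor expression reported by the knock-in allele.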